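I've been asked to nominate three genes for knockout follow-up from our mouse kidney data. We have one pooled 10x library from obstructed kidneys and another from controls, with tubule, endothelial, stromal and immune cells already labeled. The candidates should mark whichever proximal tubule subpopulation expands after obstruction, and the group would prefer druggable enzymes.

My shortlist depends on that subpopulation being real, and here obstruction coincides exactly with library. If I simply cluster and rank markers, I could end up recommending Cdk8. It is an attractive kinase, but it and Cmss1 can be elevated across a whole mouse library, helping to create the very cluster they then mark. Standard mitochondrial and ribosomal lists catch neither.

So I'll start with all the cells and compute obstructed versus control fold changes within each lineage. Anything changing more than twofold in the same direction in every lineage gets reviewed. A coordinated inflammatory response stays, while scattered, unrelated genes become suspects.

Those suspects, plus Cmss1, Cdk8, Gm42418, Malat1 and my usual exclusions, come out of the tubule variable features before PCA. I'll keep their counts and mark them as doubtful in the marker table.

Since the evidence against these genes is only observational, I'll also cluster with them included. I'll nominate genes from a population that holds together in both runs, and request replicate libraries before anyone orders mice.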